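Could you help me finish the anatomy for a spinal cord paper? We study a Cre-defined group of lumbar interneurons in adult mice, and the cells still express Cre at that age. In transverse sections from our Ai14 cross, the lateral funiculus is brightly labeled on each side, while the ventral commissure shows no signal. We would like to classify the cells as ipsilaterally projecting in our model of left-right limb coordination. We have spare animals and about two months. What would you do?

I would spend that time labeling the cells strongly on one side and looking for their axons on the other. Your funiculus shows that Ai14 detects bundled fibers, but a reporter can do that and still miss a whole pathway of fine, dispersed axons. With both halves of the cord red, you also cannot tell crossed branches from local ones. More Ai14 animals would solve neither problem.

1. Inject a strong Cre-dependent green tracer into one side of the lumbar cord in your cross. AAV2-CAG-Flex-ArchT-GFP provides a membrane-bound label. A starting volume in cortex is 200 nL, so pilot both the volume and the serotype in your tissue. Allow three to four weeks for expression.
2. Include injections as large as you can keep on one side, and assess each animal against its injection size. Finding nothing after labeling a handful of cells is weak evidence.
3. Target several lumbar levels in different animals, since crossing may depend on where the cells sit.
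4. Validate each injection. Green cell bodies should contain tdTomato and occupy only the intended laminae on the injected side. Virus that leaks across the midline could imitate a crossed projection.
5. Image serial sections through the opposite gray matter, beginning at the injection level and moving rostrally and caudally. Inspect the commissures too, but do not stop there, because you may find branches without catching their parent axon crossing.
6. If you find crossed branches, allow for them in your model. If you find none, report the levels and injection sizes examined, and support the classification independently, for example by reconstructing single axons labeled with biotinylated dextran amine.

This precaution rests on limited cortical evidence, and your cells may well prove ipsilateral. At present, you can say only that the reporter showed no commissural axons, which leaves a crossed projection possible.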